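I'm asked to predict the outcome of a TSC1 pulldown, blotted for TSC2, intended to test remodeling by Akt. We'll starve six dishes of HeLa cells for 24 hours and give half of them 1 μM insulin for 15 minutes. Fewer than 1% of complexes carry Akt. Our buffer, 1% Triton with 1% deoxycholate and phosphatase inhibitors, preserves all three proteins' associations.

Deoxycholate would alarm most people, but these associations survive it. I'm more concerned that one number will cover molecules with different histories, letting the behaviour of some conceal that of others. Plants carrying extra thiamin genes can show ordinary transcript totals, probably because reduced native expression offsets the additions.

I don't even need an offset, since over 99% of my complexes lack Akt. If half the remainder come apart, the band loses 0.5% at most. I predict matching lanes, which we could mistake for evidence against remodeling.

I'll recommend pulling down Akt instead, using pan-Akt and milligrams of lysate, with IgG alongside. After blotting for all three proteins, I'll calculate TSC1/TSC2 in the eluates. There I expect insulin to roughly halve the ratio, while TSC2/Akt stays about the same.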